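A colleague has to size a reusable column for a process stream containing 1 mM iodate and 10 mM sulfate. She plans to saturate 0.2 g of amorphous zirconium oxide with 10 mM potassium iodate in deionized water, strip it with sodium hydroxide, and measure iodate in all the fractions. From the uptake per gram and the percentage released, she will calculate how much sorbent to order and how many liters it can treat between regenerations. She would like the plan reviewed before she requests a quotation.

The test solution needs to change, or the bed will be badly undersized. Pure 10 mM iodate overstates this oxide's capacity for her stream about tenfold. It also gives a misleading recovery. Roughly a tenth to a fifth of that load survives stripping, whereas a load from 1 mM iodate with sulfate usually comes off completely. The two errors do not cancel, and the capacity error is much the larger.

I recommend that she proceed as follows.

1. Feed the stream itself, at its working pH, to a fresh 0.2 g bed until outlet iodate settles at the inlet concentration. Any synthetic version must contain the sulfate, since chloride and nitrate compete far more weakly.
2. Rinse with about 15 mL of deionized water. Calculate bound iodate as the amount fed minus the amounts in the loading effluent and rinse.
3. Pass 0.1 M NaOH until hardly any more iodate emerges. Recovery is stripped iodate divided by bound iodate. Confirm any deficit by analyzing the solid for iodine, using a parallel bed if necessary.
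4. Wash the bed, pass 0.1 M HCl until outlet and inlet pH agree, and rinse briefly with water. With sulfate-rich feed this brings uptake back fully, while salt or alkali alone brings back only part.
5. Complete about four cycles and keep the first apart. Fresh antimony-doped oxide, should she buy that grade, can take up and release less on its first use even with this much sulfate.

Complete stripping is not established for real process waters, so her own recovery figure is the one to use.

Dividing later-cycle capacity in mmol/g by the feed concentration in mmol/L gives the liters each gram can handle up to saturation. Iodate leaks before that point, so she should read the usable volume from the effluent curve at her outlet limit and order the sorbent on that basis.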